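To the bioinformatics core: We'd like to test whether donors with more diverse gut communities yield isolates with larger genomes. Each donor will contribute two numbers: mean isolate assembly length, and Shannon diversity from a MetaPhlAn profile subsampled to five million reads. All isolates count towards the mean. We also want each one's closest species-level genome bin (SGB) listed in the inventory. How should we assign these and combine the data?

Reply: Uneven sequencing depth would ordinarily be the first concern for diversity, but your subsampling covers it. We also considered that you'll hold two classifications of the same organisms, made on different criteria, which can conflict. An isolate's closest SGB by whole-genome comparison isn't always the one MetaPhlAn reports from its markers, and a merge by SGB then gives it a false absence or the wrong abundance.

Some of your isolates may well be affected, but your tables meet on donor. Assembly length doesn't depend on a label, and diversity is calculated wholly within the profiles, so neither number could change.

Ordinary nearest-reference assignment will do. Run FastANI against the SGB centroids, enter each best hit and its identity in the inventory, and merge the two summary columns by donor code.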